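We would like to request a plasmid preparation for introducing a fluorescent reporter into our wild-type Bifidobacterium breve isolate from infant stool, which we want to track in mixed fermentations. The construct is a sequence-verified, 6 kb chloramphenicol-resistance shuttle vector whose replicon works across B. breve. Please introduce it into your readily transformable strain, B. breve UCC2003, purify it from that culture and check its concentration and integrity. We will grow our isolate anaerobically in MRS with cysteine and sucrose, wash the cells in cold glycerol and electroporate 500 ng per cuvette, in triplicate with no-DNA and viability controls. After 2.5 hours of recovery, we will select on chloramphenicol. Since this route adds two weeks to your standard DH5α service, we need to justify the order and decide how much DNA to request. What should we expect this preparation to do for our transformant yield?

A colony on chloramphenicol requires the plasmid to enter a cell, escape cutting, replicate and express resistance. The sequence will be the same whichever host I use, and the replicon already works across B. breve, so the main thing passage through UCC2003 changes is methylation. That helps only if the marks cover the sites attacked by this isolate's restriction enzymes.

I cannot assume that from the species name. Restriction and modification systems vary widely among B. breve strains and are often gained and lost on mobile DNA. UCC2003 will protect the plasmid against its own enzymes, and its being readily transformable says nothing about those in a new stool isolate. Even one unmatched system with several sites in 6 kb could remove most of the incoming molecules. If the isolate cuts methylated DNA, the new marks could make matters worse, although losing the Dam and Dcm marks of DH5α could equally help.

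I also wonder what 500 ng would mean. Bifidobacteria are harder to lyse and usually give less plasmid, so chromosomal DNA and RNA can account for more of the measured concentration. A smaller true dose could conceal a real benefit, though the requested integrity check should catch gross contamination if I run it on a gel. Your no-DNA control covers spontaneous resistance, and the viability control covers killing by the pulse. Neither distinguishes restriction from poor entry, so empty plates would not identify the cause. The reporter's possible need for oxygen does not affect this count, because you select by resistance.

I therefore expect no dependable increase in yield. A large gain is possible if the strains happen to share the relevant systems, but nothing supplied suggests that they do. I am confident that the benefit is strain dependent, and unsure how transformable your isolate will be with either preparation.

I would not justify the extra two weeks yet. Before falling back on the standard service, though, I should put the same question to DH5α. Is there any reason to think its Dam and Dcm marks suit this isolate? There is none, and they too could attract an enzyme that cuts methylated DNA. If shedding those marks is one possible benefit of UCC2003, I can get it directly from a methylation-deficient E. coli without acquiring another unverified pattern.

I would order about 5 µg prepared in dam⁻ dcm⁻ E. coli, which covers three rounds of your triplicates and makes the true plasmid dose easier to trust. It will not protect against enzymes that cut unmethylated sites, so the yield may be modest. However, UCC2003 DNA may leave those same sites exposed while adding new targets, and so could do worse. Electroporate as you planned, and reconsider a bifidobacterial donor only if its methylation is shown to match your isolate or its DNA beats the unmethylated preparation in the same batch of cells.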